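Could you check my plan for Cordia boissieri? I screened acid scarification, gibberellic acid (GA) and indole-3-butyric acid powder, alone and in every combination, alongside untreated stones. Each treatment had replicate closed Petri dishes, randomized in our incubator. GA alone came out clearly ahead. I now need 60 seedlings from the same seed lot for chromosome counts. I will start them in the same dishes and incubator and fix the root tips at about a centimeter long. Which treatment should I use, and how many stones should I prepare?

Use GA alone, at the dose and soaking time you screened.

A dish ranking can mislead when stony seed is headed for watered, draining soil. There GA alone may fail while a combination that looked poor succeeds, possibly because irrigation removes the hormone before enough crosses an unscarified endocarp. A nursery would therefore need to test the combinations in containers before dropping any step. Your root tips, however, will be harvested in the same closed dishes you used for screening. You have already tested under your production conditions, so the ranking applies.

1. Calculate p, the fraction of GA-treated stones that gave a usable root.
2. Prepare at least 60/p stones. For a margin, use the lower confidence limit of p, allowing for variation among dishes.
3. Keep the paper, water volume, temperature and stones per dish unchanged.
4. Inspect daily and fix each tip as it reaches length.

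There is no need for a soil trial, or for adding acid or powder to a treatment that already works where you will use it.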